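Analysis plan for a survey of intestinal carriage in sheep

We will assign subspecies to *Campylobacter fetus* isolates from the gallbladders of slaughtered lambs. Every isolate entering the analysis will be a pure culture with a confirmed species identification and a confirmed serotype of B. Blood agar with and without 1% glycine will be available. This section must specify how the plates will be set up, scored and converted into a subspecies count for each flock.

Growth on 1% glycine is ambiguous when a mammalian isolate could be subsp. *venerealis*, since that subspecies, including biovar intermedius, can grow there too. The evidence is limited and the frequency unknown. That ambiguity is the reason to confirm bovine reproductive isolates genetically or, with biochemistry alone, to check several concentrations against genotyped controls, starting from an unproven cutoff of growth above 1.1%.

Our isolates, however, are all confirmed as serotype B, whereas *venerealis* is associated with serotype A. Reading growth at 1% as subsp. *fetus* is therefore reasonable, and we will proceed as follows.

1. We will match each culture to its serotype record. The record must read B, because AB would not support this interpretation.
2. We will suspend fresh growth from each isolate to the same turbidity, so that plates receive comparable inocula.
3. We will apply equal volumes to the plain and 1% glycine plates, and include a known subsp. *fetus* strain in each run.
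4. We will incubate the plates together under microaerobic conditions, using the laboratory's routine temperature and reading time.
5. We will read the plain plate first. Poor growth there, or failure of the known strain on either plate, will require a repeat.
6. We will score growth on both plates as presumptive subsp. *fetus*. Good growth on the plain plate alone would suggest *venerealis* and conflict with the serotype, so any such isolate will go for genetic typing.
7. We will tabulate the number of subsp. *fetus* isolates and the number tested in each flock, listing unresolved isolates separately.

The survey will use the standard 1% test without extra concentrations, and will report serotype and glycine growth together as the basis for each assignment.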